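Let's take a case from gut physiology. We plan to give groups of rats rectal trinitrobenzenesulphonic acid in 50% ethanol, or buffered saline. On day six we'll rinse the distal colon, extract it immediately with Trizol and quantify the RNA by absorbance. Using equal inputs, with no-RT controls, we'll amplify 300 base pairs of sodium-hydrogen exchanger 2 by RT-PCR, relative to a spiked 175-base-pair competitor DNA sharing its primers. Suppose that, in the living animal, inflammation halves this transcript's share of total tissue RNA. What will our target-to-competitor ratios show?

My first concern is that ulcerated colon could yield less RNA, or more damaged RNA, and a DNA competitor would not register losses before amplification. Lower recovery alone drops out because I load equal amounts. Degradation matters more, since fragments still absorb at 260 nm. To create another twofold fall, though, it would have to break about half the relevant stretches of transcript. With immediate Trizol extraction and a target of only 300 bases, I expect much less, especially if priming is near the amplicon. Ribosomal bands on a gel would expose damage that severe.

I also wonder whether residual trinitrobenzenesulphonic acid could inflate absorbance or inhibit reverse transcription. It reacts readily with tissue amines, however, and six days, rinsing and extraction should leave too little to matter.

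The shorter competitor may amplify more efficiently, but that bias applies to both groups and largely cancels, provided target and competitor are present in comparable amounts.

I therefore expect target-to-competitor ratios in inflamed rats to be about half those in saline controls. That correctly reports the transcript's reduced share of total RNA, though it cannot distinguish lower expression per epithelial cell from epithelial loss or dilution by infiltrating cells.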